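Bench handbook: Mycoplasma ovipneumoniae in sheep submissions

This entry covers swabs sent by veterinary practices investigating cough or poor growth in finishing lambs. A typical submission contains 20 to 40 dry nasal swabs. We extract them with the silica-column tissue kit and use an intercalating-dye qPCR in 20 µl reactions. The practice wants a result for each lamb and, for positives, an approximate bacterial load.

1. Request nasopharyngeal swabs whenever feasible. They contain more target and less background DNA, and they inhibit less. Nasal swabs can leave most carriers undetected even with the steps below. Tell the practice to insert a long swab ventromedially, to a depth judged from nostril to medial canthus.

2. Record the total DNA going into each reaction. Flag amounts near or above 200 ng. This is only an alert, because neither the threshold nor the causal role of DNA is established.

3. **Plate every extract twice, neat and at 1:10** (3 µl plus 27 µl of water). Columns do not dependably remove inhibition, and neat-only testing can report strongly inhibited positives as negative. With nasal swabs, the diluted wells may yield severalfold more detections.

4. Call a lamb positive when either well amplifies with the target's melt peak. Requiring both would discard inhibited samples and weak positives.

5. Enter ΔCq, the diluted Cq minus the neat Cq. Mark the sample inhibited if this falls well below the absolute slope of the standard curve, normally about 3.3, since dilution has then relieved a delay.

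6. Total the dilution-only and neat-only detections, and use these to set the working dilution. An average ΔCq omits the extracts that were suppressed altogether.

7. For inhibited samples, report ten times the load in the diluted well, because the neat well underestimates it. Use a spiked control or an additional dilution to check that no inhibition remains.

8. Refer a selection of positives and negatives for conventional 16S or nested rpoB PCR with sequencing. This can catch qPCR misses, but unsequenced 16S bands often come from related species.

9. Word nasal negatives as "No shedding detected; carriage is not excluded," so that nobody takes them as clearance.

10. Recheck the benefit when reagents change, as the supporting data are sparse. If ΔCq holds near 3.3 and nothing is rescued, work neat to retain weak positives.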